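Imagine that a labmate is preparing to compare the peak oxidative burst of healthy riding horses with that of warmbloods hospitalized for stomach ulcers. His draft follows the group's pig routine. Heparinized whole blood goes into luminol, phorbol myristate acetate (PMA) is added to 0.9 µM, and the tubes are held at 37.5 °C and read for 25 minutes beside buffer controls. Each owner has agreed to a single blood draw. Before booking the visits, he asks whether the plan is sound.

Most people would start by reusing the pig routine, since 25 minutes comfortably covers a peak reported at 10–15 minutes. For these horses it is too short. With this protocol, blood from equine patients, mostly warmbloods with ulcers, peaks at around 50–60 minutes. That is also the starting estimate for his healthy group, although he needs to confirm it. Nobody has established whether the lag comes from the horse's cells or the assay conditions.

As drafted, the plan would underestimate the patients' peaks, and a difference in speed between the groups could pass for a difference in strength. With one draw per horse, he would have no way to recover the missing readings.

He can keep the mixture and the controls. He should read the first few samples from each group every 5 minutes for 90–120 minutes, keeping the tubes warm and dark in between, and choose one duration that shows a clear decline in both groups. My advice is to book 90 minutes per run and go longer if the slowest curve has not turned down.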